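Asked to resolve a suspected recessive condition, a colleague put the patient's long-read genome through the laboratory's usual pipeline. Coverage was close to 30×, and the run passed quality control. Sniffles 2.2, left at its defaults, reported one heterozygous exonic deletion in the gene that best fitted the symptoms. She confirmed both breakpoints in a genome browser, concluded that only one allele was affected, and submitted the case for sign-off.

Read depth follows copy number whether or not a caller reports a variant. Losing one copy roughly halves it, a heterozygous duplication raises it by half, and a triplication doubles it. Her inspection of two breakpoints left that evidence unread over most of the gene.

This matters because Sniffles can report one deletion accurately and lose a larger one on the opposite chromosome. For deletions over 50 kb, it allows a ratio of central to flanking depth of only about 0.66, which a true event can exceed when coverage is uneven. The case should remain undetermined while she does the following.

1. She should plot binned depth through the gene and a few megabases each way, using normal regions to choose bins that separate real shifts from noise. Copy number is twice the local depth divided by the diploid baseline.

2. She should repeat the calling with `--long-del-coverage 1.5 --long-dup-coverage 1.1` and compare the outputs. A filtered deletion may reappear, but every addition needs matching depth and junction reads.

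3. She should judge large gains from depth or optical genome mapping. Looser filters and NGMLR realignment can both fail here, and an overlapping call may be many times too long. Its boundaries must coincide with the steps in depth.

4. She should phase any two variants before calling them compound heterozygous. MLPA cannot do this, and may make neighbouring deletions on opposite alleles look like one. If reads cannot link the variants, she should obtain optical maps at over 100× with a molecule N50 above 230 kb, keeping sequencing for exact breakpoints.

I would sign off a single deletion once the other exons show normal dosage and both relaxed and small-variant calling reveal no credible second variant. These settings rest on few samples and one caller, so she should test our pipeline on known positives too.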